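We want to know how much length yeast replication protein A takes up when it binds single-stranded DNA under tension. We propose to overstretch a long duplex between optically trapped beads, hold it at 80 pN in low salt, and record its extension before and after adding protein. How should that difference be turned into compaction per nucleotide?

Begin with what sets the extension. One strand at force F has a length per nucleotide of

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S),

where L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm.

A melted duplex also has a slack strand attached. If a protein made both strands share the load equally, the extension would fall from x(80) ≈ 0.60 to x(40) ≈ 0.55 nm/nt without any wrapping. A drop on this substrate therefore cannot identify compaction.

For APOBEC3G at 80 pN in 50 mM NaCl, melted duplex gives about ten times the shortening of a lone strand, with load sharing the likely cause. Such an excess is unproven for replication protein A, but the place to start is a tether on which it cannot occur.

Strip off the complement at 50 pN with the exonuclease activity of T7 DNA polymerase, and check that the product has single-strand elasticity. In your intended buffer at 80 pN, measure the extension before and after adding near-saturating protein. Divide that difference by the nucleotide count and use it as your measure of compaction.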